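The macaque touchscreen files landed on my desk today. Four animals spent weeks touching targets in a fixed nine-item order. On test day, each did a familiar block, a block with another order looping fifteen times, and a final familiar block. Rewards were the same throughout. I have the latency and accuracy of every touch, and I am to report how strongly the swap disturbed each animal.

Fifteen loops give a monkey plenty of opportunity to adjust. Humans seem to start within two or three, and take similarly long to settle back. If macaques do too, block averages will make the swapped order look too easy and the familiar one too slow. That timing comes from sparse human gaze data, so I need each animal's median correct latency plotted loop by loop.

I'll commit now to an early window of 18 touches, starting once the order becomes predictable. Initial cost will be that window's median minus the median from the last familiar loops before the swap. If the animals show warm-up effects, I'll use the matching early touches of that familiar block instead.

For adaptation, I'll subtract the median of the last 18 swapped touches from the early median, then remove the equivalent change in the preceding block. Recovery gets its own summary, and the first three return loops stay out of any drift correction.

I'll list whole-block costs alongside, and prefer them if the swapped loops are flat. Any speeding up could simply mean the animals dropped their old expectations.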